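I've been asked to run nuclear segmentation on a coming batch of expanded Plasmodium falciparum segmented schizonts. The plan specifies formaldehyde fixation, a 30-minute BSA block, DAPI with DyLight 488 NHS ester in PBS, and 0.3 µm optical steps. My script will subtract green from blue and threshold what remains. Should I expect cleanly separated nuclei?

Subtracting one image from another only opens gaps if the subtracted signal lies between the objects. With an indiscriminate label I can't assume that it does, since the pattern may depend on what the label is dissolved in.

Ours would be in plain PBS, which highlights protein-dense structures, even after blocking. I'd be subtracting rhoptries and centriolar plaques where I need nuclear rims. So I expect some neighbours to stay fused, giving too few nuclei with oversized volumes.

The pattern I need appears when the dye solution itself contains 3% BSA, which brings out the red cell, parasite and nuclear membranes. I know of no explanation for that. I'll ask for 10 µg/mL dye in 3% BSA/PBS for 2.5 hours, tried against PBS on pieces of one gel. Once I can see rims in single slices, I'll subtract them from DAPI and check that the nuclear interiors survive.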